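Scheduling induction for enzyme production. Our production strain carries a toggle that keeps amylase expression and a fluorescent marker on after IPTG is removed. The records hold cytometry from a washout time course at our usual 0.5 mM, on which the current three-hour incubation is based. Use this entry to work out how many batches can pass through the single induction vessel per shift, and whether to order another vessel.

1. Remeasure the incubation before calculating capacity. Three hours applies to 0.5 mM, and fivefold more inducer can cut hours to roughly 30 minutes, though not necessarily in this strain.
2. Test 0.5, 1.25, 2.5 and 5 mM for 15, 30, 60 and 180 minutes, because dose and time act together.
3. Wash twice, regrow for several doublings and count fluorescent cells, since only lasting switching matters.
4. Choose the shortest exposure giving enough switched cells and normal growth. Add handling time and divide the shift length by that total before ordering anything.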